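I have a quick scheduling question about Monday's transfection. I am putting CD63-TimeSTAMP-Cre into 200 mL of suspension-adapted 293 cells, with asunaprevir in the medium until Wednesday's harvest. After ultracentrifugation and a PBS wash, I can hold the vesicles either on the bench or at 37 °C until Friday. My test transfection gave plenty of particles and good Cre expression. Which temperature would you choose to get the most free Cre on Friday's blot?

Neither temperature is likely to help, because vesicles made with asunaprevir keep their Cre almost completely fused after washout. Change Monday instead, and skip the drug. You should still get loading, apparently because some fusion reaches the vesicles before the protease acts.

Reserve a small 3 µM culture for an uncleaved lane, freeze Wednesday's purified vesicles, and compare free Cre at equal particle counts. Few constructs have been examined, so give one spare aliquot 24 hours at 37 °C, expecting no gain. Should the yield disappoint, rebuild with a C1A/S155D DnaB mini-intein and produce again.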